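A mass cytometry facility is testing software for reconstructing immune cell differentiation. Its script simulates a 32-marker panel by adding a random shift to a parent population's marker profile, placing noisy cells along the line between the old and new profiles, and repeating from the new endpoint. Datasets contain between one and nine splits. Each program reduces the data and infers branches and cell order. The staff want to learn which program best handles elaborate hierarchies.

Question 1. Why is plotting accuracy against the number of splits not enough?

Answer. A random shift can carry a new population toward an older one. As splits accumulate, more segments that are distant in the hierarchy become close in the data, particularly after dimensionality reduction. Splatter's paths mode has the same weakness for RNA counts. Some programs readily bridge these gaps while others are less affected, so a falling score mixes difficulty with branching and sensitivity to accidental contact.

Question 2. How should the staff decide which datasets make a fair test?

Answer. They should colour each embedding by true branch and look for segments doubling back. Next, they should link each cell to its nearest neighbours and divide the number of links between branches sharing no split by the total number of links. This is a sensible but unvalidated index, so it should agree with the pictures.

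They should compute it on the normalized markers and on each embedding. Contact in every space implicates the script, whereas contact in one embedding implicates that reduction. Larger hierarchies should get more dimensions, with several values tried.

They then plot the index against split count, and accuracy against the index within each count. The decisive step is to limit the main comparison to counts where contact is rare, reporting the rest separately.

Question 3. What would justify choosing a program?

Answer. The staff need a second, differently built simulator, screened in the same way, with equal cells per branch at every size. They score branches by normalized mutual information, which penalizes both merging and splitting. They score order along the longest true route by gamma = (C − D)/(C + D), with C concordant and D discordant cell pairs. A program earns the recommendation by leading on well-separated hierarchies from both simulators. Leading only on tangled data matters if their real populations also converge.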